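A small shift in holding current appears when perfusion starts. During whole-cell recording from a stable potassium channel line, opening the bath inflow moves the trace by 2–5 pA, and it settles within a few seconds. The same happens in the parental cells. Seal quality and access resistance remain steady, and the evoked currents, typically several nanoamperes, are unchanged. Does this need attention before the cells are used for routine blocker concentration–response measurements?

No, you can go ahead. A shift of 2 to 5 pA is around 0.1 to 0.2% of your evoked current, and its presence in parental cells, with steady seals and access, points to a harmless flow artefact, probably a small change in bath level or reference potential.

For the concentration–response runs:

- Keep perfusion running throughout, typically at 1 to 2 mL/min, with flow matched between reservoirs.
- Record two to three minutes of stable baseline in flowing vehicle, keeping DMSO constant and ideally at or below 0.1%.
- Measure each concentration once block has plateaued, and include a few vehicle-only cells to gauge rundown.
- Compensate series resistance by 70 to 80%. This matters far more than the shift, since 3 nA through an uncompensated 5 MΩ produces a 15 mV error.

Revisit it only if the shift grows to tens of picoamperes or stops settling, in which case check the bath level and rechloride the reference electrode.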